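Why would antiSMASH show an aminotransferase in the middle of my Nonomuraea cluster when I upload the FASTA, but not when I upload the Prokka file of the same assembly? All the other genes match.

Most likely Prokka left that gene unannotated. antiSMASH calls genes itself from FASTA, but uses the existing CDS features in an annotated file. Open the Prokka GenBank file at the aminotransferase's coordinates to distinguish these causes.

1. An RNA or CRISPR feature overlaps it. Prokka discards overlapping coding sequences, even when the RNA call is spurious. Search the log for "Excluding CDS", then rerun with --cdsrnaolap.
2. There is a gap or a different ORF. Prodigal's calls vary with settings, especially in GC-rich DNA, so add the CDS using the FASTA run's coordinates.
3. The CDS is present. Check for a shortened start, and rerun both files with identical antiSMASH settings.

If BLASTp supports a full-length aminotransferase, you can simply use the GenBank output from the FASTA run.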